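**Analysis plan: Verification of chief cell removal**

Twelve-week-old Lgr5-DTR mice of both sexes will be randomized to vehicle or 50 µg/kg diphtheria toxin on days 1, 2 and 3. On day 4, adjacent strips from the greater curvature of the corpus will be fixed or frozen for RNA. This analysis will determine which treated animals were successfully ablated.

The deciding endpoint will be GIF immunofluorescence, expressed as depletion = 1 − (GIF+ cells per vertical gland ÷ vehicle mean). Success will require histologically confirmed chief cell loss, with a provisional 85% threshold to be refined by pilot.

No animal will be excluded on Lgr5 qPCR or in situ hybridization. Apparent upregulation in surviving cells can leave Lgr5 undiminished despite almost total ablation. Because supporting evidence is slight and inconsistent between laboratories, we will check Lgr5 against GIF counts in this cohort.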